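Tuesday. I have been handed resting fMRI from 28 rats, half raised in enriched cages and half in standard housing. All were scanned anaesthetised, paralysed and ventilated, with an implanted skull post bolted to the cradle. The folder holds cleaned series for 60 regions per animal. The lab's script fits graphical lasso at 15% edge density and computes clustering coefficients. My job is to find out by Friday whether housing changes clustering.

That density makes me pause. At roughly 5–25%, graphical lasso metrics can track how much each subject's head moved. With moving subjects, I would regress the global signal out of every region before fitting, because merely appending it as another node leaves that dependence in place.

But this requires differences in head movement, and these rats were paralysed with their skulls fixed. I have no movement differences to correct, and global regression could distort the housing contrast. I will run the existing script, confirm that each animal reaches 15%, and compare the groups as usual.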